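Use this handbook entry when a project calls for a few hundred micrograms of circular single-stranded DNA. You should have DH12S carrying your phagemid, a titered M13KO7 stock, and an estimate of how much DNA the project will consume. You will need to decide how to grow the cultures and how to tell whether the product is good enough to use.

The amount of ssDNA you harvest tracks the number of cells initially infected. Later growth does not reliably multiply production, so steps 1 and 4 matter most.

1. Grow the entire final volume to OD600 0.6 before infecting. Yield levels off there, and is several times lower at 0.05–0.1. Use 200 mL of selective 2xYT per 2 L baffled flask, at 37 °C and 225 rpm. Add flasks for more, because overfilling limits aeration.
2. Add helper at MOI 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. About 3 × 10¹¹ pfu per flask reaches nearly every cell, so a large excess is wasted.
3. Leave the flask still for 30 minutes to allow attachment, then shake for 90 minutes while resistance develops.
4. Add kanamycin to 75 µg/mL to select infected cells, and shake overnight. Do not dilute now or tomorrow, since an expanded culture can yield nothing.
5. Check production before spending a column. Digest particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K at 42 °C for an hour. A 0.7% gel should show a strong phagemid band, perhaps beneath a faint helper band.
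6. Clear and filter the supernatant to remove cells. Precipitate with 0.2 volumes of 30% PEG-8000 in 3 M NaCl for at least an hour at 4 °C, then pellet.
7. Release the DNA in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Purify by anion exchange, because silica or phenol-chloroform alone can leave poor template. Allow one high-capacity midi column per flask, checking its rating. A good flask can exceed 300 µg, with A260/A280 near 1.8.

The evidence covers one host, helper and backbone, and other labs report mixed outcomes. Before scaling up, use step 5 to compare infection densities at fixed MOI, and diluted against undiluted cultures.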